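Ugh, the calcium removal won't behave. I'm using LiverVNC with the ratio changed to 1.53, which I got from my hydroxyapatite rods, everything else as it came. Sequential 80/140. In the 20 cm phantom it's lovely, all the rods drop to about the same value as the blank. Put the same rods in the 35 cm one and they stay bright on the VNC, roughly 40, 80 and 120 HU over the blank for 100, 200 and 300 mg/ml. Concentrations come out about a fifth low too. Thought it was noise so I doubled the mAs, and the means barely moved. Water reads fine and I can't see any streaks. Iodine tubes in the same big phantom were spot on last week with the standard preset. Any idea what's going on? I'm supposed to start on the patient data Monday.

The likeliest cause is LiverVNC's iodine beam hardening correction, which is on by default. It treats your 1.53 as a head-sized iodine ratio and adjusts it for object size. In sequential 80/140 scans, iodine's ratio can rise with size much more than calcium's, so the ratio applied at 35 cm ends up too high. That leaves calcium on the VNC and makes concentrations read low, while iodine and the small phantom look fine. A residual proportional to concentration means a wrong slope, so more mAs won't help.

You can check and fix this with the scans you have.

- Plot the rods' 80 kV against 140 kV HU from the 35 cm source images. I'd expect a slope near or slightly above 1.53, but the trend depends on the scanner.
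- Enter that slope, switch off the iodine correction and reprocess, leaving the scanner's normal water correction alone. With it on, size gets counted twice.
- If you can't disable it, adjust the entered ratio until the rods match the blank, probably downwards in steps of 0.02.

Then, with basis materials matching the rods' background, recalibrate concentration against the known rods, because the mg/ml scaling also depends on size and the default is for iodine.

Before Monday, repeat this at 20, 35 and ideally 28 cm using the patient protocol, and choose each patient's preset by water-equivalent diameter. Aim for rods within about 10 HU of the blank. Keep the standard preset for iodine work.

If the software still fights you, calculate VNC from ROI means as (R × HU140 − HU80)/(R − 1), where R is your size-matched slope.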